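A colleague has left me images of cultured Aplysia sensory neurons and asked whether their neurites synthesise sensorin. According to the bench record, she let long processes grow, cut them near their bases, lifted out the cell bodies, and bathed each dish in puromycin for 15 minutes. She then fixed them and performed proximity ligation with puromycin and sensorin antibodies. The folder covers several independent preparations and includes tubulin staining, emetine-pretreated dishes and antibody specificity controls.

A hasty verdict of "origin unresolved" would wrongly discard a usable experiment. That verdict fits whole-dish labelling of intact neurons, where cell bodies make abundant labelled protein and signal can appear hundreds of micrometres away within minutes. For such cultures, I would need to confine puromycin to the processes and check for crossover each way.

Here, though, the record puts removal of the cell bodies ahead of the pulse. Anything they exported beforehand carries no puromycin, and they were absent when tagging began. Bath application is therefore appropriate, and I can analyse these images in the ordinary way.

I'll outline neurites using tubulin, select comparable regions, and apply one detection threshold across conditions. Next I'll calculate puncta per unit area and obtain a mean for each condition in each preparation. I'll compare those paired means with and without emetine and inspect the antibody controls.

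If the signal is specific and consistently exceeds the emetine background, I'll report that isolated neurites synthesise sensorin. I won't treat individual puncta as exact translation sites, since tagged chains leave their ribosomes.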